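Measuring chromium in lung cells after a day in chromate is meant to establish how much metal a dose delivers. After weeks of renewed dosing, however, dividing cells can contain considerably less, for unknown reasons. A value obtained early in an exposure cannot simply be projected forward.

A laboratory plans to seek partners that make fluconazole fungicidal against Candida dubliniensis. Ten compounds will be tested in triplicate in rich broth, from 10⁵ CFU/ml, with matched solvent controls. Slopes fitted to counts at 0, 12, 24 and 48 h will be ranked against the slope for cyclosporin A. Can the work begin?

Ranking on a slope is also a forward projection, and fails wherever the response slackens with time. The initial decline, like the first chromium reading, may overstate what prolonged treatment delivers. A temporary killer could then displace a durable one.

This happens in C. albicans. Fluconazole with cyclosporin A matches fluconazole with brefeldin A at 24 h, yet regrows by 72 h while the latter stays at the detection limit. The cause is unknown, and whether C. dubliniensis follows suit needs testing.

First read its fluconazole MIC at 24 and 72 h. A rise of more than twofold indicates tolerance, without which this screen may be uninformative. Then extend plating to 72 h, including apparently cleared cultures, and replace the slopes with net log kill at that time.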